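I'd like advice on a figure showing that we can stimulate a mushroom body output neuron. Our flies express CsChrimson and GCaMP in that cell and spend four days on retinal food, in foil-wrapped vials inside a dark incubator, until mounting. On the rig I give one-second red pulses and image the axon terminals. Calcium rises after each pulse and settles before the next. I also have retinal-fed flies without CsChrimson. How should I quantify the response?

Your terminal recordings are suitable for this. Axonal calcium becomes doubtful when a channel has been disturbing a neuron for days, because the signal can recover even though spikes have almost vanished. In that case you would count spikes during current steps, or fall back on somatic imaging. Your flies spent their four days in darkness, so CsChrimson was not driving the cell, and you are measuring its immediate response to light.

Register the frames, outline the terminals and subtract the background. Exclude any frames contaminated by the red pulse. For each trial, take the preceding few seconds as F0 and compute (F − F0)/F0 in a fixed window after the pulse. Average the trials within each fly, then compare genotypes with flies as the replicates. Keep the imaging power low and equal between groups, since imaging light can itself stimulate CsChrimson.

Plot the mean traces beside the individual fly values. A larger rise than in the controls supports your statement that light activates the neuron.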